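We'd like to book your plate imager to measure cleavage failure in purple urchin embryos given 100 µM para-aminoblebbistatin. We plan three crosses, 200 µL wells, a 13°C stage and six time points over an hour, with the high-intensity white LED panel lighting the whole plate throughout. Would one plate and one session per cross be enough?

The count depends on whether a plate can be read repeatedly without being changed. When the measuring light can weaken a treatment, later readings carry all the earlier exposure, and replicates simply repeat the bias. Your three crosses could agree nicely on an escape from arrest that our panel had caused.

Although this drug is called photostable, intense white fiber-optic light can release urchin embryos in 5–7 minutes, seemingly by inactivating it, and they may finish dividing. The threshold and wavelengths are unknown, so our LEDs are suspect but unproven.

Please book a pilot first. We'll expose treated samples for 1, 5, 15 and 60 minutes, monitor their temperature, and compare furrowing with equally warm siblings kept dark. Unless the full hour proves harmless, plan six foil-covered samples per cross, fix one at each time point in dim light, and book a single session to image all eighteen.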